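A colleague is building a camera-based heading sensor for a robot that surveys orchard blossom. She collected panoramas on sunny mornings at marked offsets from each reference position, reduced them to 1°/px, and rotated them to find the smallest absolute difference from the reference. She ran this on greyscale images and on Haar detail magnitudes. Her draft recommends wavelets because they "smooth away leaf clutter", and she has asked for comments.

The recommendation needs another control. In sunny greyscale images, the largest differences lie between sky and trees, so the match probably follows nearby crowns, which shift most as the robot moves. Haar details turn uniform sky into zeros. The draft therefore mixes two effects, removing sky and extracting features.

She should choose a sky threshold from the intensity histogram and inspect the mask, especially around white blossom and sunlit ground. She should then zero the sky in reference and test images, retain every other value, and verify that contrast with the trees falls. This alone can carry pixels from the bottom of the ranking past wavelets to parity with edges at 1°/px, although that is not established for orchards.

For raw pixels, adjusted pixels and wavelets, she should report the offset at which 10% of positions have errors above 22.5°. Wavelets deserve the recommendation only if they outlast adjusted pixels.

The smoothing explanation is also doubtful. Wavelets tend to benefit from fine detail in distant vegetation, which downsampling destroys. Repeating the analysis at 0.5, 1, 2 and 4°/px will test that.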